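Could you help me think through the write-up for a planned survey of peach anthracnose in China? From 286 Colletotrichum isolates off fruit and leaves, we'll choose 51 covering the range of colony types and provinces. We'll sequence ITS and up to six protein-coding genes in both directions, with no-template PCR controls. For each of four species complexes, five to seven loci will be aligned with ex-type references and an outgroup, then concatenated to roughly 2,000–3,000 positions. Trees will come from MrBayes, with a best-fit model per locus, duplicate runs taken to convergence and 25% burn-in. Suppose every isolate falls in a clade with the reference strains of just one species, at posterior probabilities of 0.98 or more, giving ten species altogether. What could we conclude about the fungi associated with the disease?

Let's start with how much information we have. ITS alone separates close Colletotrichum species poorly, but we have 2,000–3,000 positions, mostly from more informative genes. If close relatives differ at roughly 0.5–2% of them, that gives us about 10–60 differences, against perhaps a handful of errors at most after reading both strands. Within each complex, divergence is also low enough that repeated substitutions at one site should scarcely erode the signal.

Now we can ask whether MrBayes or its models could be creating the groups. Posterior probabilities often run higher than bootstrap values, and methods can disagree over short internal branches. To change an identification, though, another method would have to move an isolate away from its ex-type strain and into another species, against those differences. Models matter most with long branches and heavy saturation, which we have largely avoided by analysing each complex separately. Maximum likelihood might rearrange some relationships among species, but it would probably preserve the assignments. Any exception would most likely involve a very close pair separated by one locus.

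Next we put 51 beside 286, which is about 18% of the collection. Choosing across colony types and provinces is a good way to find diversity, but it overrepresents unusual forms and can miss species that look alike. Even in a random sample of 51, a species making up 2% of isolates would be missed roughly a third of the time. That limits claims about frequency and completeness, without weakening the identifications we made.

So we can write that at least ten Colletotrichum species, in four complexes, are associated with peach anthracnose in the sampled parts of China, with well-supported multilocus assignments to known species. We can report the provinces and tissues in which each was found. Proportions among the 51 shouldn't be presented as national prevalence, and showing that each species causes disease would require inoculation and re-isolation.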